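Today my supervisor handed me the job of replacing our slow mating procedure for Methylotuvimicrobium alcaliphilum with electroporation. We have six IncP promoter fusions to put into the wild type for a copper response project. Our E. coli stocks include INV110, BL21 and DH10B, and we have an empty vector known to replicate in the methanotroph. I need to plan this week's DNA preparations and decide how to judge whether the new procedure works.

Most people would reach for INV110, since unmethylated DNA slips past the defenses of many bacteria. Here that could cost me every colony. This recipient appears to need DNA from a host with Dcm methylation, which also argues against BL21. I do not know whether Dcm alone is enough, so I will grow all six fusions and the empty vector in DH10B, which has both Dam and Dcm.

That choice rests on genotype and sparse evidence. To check it, I can prepare the empty vector from all three hosts and pulse equal masses.

Each session will include the DH10B empty vector and a blank without DNA. Using only DH10B material, I will then vary washes, voltage and recovery across about three runs, scoring colonies per microgram divided by the fraction plated and verifying them by PCR.

Should all my IncP plasmids establish badly, returning to matings may not rescue them, because the resident plasmid may interfere either way. I would try a cured strain beside the wild type and measure whether it helps.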